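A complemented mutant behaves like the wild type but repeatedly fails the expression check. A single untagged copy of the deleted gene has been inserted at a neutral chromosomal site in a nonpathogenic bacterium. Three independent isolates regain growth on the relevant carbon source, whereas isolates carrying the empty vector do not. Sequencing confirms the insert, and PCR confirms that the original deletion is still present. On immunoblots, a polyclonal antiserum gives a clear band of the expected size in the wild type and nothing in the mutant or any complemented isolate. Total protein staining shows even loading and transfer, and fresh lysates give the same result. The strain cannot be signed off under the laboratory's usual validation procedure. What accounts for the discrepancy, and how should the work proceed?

Most likely, the complementation is real and the protein is being made below the blot's detection limit. A gene moved to a neutral site often loses expression because it has left its operon promoter or regulatory sequences behind, and a small fraction of the normal amount of a metabolic enzyme can support growth. Three independent rescues with negative vector controls make suppressors very unlikely.

First check that the lysates came from cells growing on the relevant carbon source, since the insert may be regulated differently from the native gene. Harvest all strains in mid-exponential phase under inducing conditions, adding a non-repressing carbon source for the mutant. Run the complemented isolates beside twofold dilutions of wild-type lysate in mutant lysate, down to 1/64. If the wild-type band disappears at 1/8, for example, the current result shows only that expression is below roughly a quarter of normal. Heavier loading, a more sensitive substrate or immunoprecipitation may reveal the band, and preadsorbing the serum against mutant lysate will reduce background.

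Meanwhile, compare the construct with the native locus for its promoter, ribosome binding site and start codon. Low transcript by RT-qPCR points to the promoter, whereas normal transcript suggests poor translation, such as lost coupling to an upstream gene. Less likely, a misannotated start has produced a shortened, active but unstable protein. If the blot stays blank, use targeted mass spectrometry or an activity assay, with the mutant as the negative control.

If the aim is to show that the deletion caused the growth defect, the genetic evidence already does so. Request sign-off as a documented deviation, supported by growth curves, the measured detection limit and an independent measure of expression. Describe the strain as functionally complemented, without claiming wild-type protein levels. If later experiments depend on normal abundance, or the procedure allows no exception, rebuild with the full native regulatory region or restore the gene at its original locus with a silent marker.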